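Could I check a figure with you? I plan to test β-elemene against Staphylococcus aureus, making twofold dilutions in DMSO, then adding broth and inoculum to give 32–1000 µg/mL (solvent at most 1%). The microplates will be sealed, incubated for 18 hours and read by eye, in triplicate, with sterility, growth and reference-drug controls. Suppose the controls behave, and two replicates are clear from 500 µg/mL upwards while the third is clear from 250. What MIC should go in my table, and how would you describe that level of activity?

If this figure turned out wrong despite good controls, the likeliest cause would be that the bacteria saw less β-elemene than you added, which the reference drug cannot reveal. It is a somewhat volatile, very hydrophobic hydrocarbon. Sealing should limit evaporation and transfer between wells, but some will enter the plastic or remain as droplets. That makes the MIC a nominal concentration, as is usual for terpenes. To conceal strong activity, say at 10 µg/mL, handling losses would have to be about 98%, which is unlikely with dilution in DMSO and sealed plates.

Droplets could also cloud the upper wells and be mistaken for growth, but yours are clear, so that is not obscuring the endpoint. The single replicate at 250 is within the normal variation of one twofold dilution.

Enter 500 µg/mL, the mode and median, with a footnote giving the individual results (500, 500 and 250) and stating that concentrations are nominal. Don't average them to 417. At about 2.4 mM, this is weak but measurable growth inhibition of this strain, as conventional antistaphylococcal drugs typically work at a few µg/mL or less.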